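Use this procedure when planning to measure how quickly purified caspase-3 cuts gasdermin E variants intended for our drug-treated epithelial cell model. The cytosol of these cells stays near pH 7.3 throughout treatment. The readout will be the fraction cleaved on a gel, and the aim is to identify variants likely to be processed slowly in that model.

These cells stay neutral during treatment. Neutral buffer can understate cleavage when cells acidify, as with caspase-8 and gasdermin E, but here it already matches the cytosol.

1. Prepare standard caspase buffer at pH 7.4, because that represents these cells.
2. Incubate 2 µM of each variant with and without 100 nM caspase-3, so that background breakdown is visible.
3. Run samples from 0, 30 and 120 minutes beside wild type, because one endpoint can hide slower cutting.
4. Report the ranking at pH 7.4, and choose variants from it without adding acidic reactions.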